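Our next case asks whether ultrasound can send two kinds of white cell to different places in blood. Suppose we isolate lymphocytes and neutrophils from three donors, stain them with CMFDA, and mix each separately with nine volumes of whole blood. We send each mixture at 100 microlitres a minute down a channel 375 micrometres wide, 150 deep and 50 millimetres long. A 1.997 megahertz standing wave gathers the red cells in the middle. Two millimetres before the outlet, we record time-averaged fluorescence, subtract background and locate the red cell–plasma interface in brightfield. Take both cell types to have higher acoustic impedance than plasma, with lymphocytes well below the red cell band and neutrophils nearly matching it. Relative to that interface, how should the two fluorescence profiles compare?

We should see lymphocytes form two peaks, one at each red cell–plasma interface, while neutrophils give a broader profile extending through the red cell band. Both types move inward through plasma because their impedance exceeds that of their surroundings. On meeting the packed red cells, lymphocytes have the lower impedance, so the force reverses and holds them at the boundary. Neutrophils nearly match the band, feel little force within it and remain mixed with the red cells, which will also dim their fluorescence.

Could ordinary margination produce this pattern instead? White cells marginate most strongly in slow flow through narrow vessels, where red cells aggregate. Here we have a wide channel, a wall shear rate of roughly 1,000 per second and a transit time of only about 1.7 seconds. Any such drift should be small beside an acoustic force that packs the red cells within that same transit, and cells straying into the plasma are driven back inward. We therefore expect lymphocytes at the band's edges and neutrophils largely inside it.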